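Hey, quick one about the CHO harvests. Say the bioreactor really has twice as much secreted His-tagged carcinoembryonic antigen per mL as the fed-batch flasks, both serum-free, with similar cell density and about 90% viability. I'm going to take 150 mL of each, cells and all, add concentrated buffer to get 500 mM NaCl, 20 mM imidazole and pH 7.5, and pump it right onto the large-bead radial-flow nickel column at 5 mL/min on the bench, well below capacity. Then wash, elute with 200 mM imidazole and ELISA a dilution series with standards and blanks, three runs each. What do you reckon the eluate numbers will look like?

Those large beads leave channels wide enough for CHO cells to wash through while the secreted, His-tagged CEA binds the nickel. Below capacity, you recover a roughly constant fraction of what you load, so the eluate tracks the harvest concentration.

The bit I paused over is putting live cells in 500 mM NaCl. That will shrink them, but loading takes only about 30 minutes, so I wouldn't expect wholesale lysis. Any CEA leaking out should be small beside what has built up in the medium over days, and both harvests get the same treatment at similar density and viability.

So I reckon the bioreactor eluate will read about twice the flask eluate, assuming equal elution volumes. Its dilution curve should run parallel, shifted by one twofold step, with blanks near background and some ordinary scatter across the three runs. Both eluates should be more concentrated than their harvests: collecting in 15 mL at, say, 80% recovery would give roughly eightfold enrichment, so dilute far enough to land on the standard curve.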